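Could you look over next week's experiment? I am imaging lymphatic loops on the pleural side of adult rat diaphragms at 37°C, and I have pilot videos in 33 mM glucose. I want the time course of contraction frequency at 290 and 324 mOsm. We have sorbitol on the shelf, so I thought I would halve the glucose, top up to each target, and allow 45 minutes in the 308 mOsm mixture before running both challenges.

Please use mannitol and change the schedule. Sorbitol in place of glucose slows these vessels by around 20% at your middle dose and can approach 50% at the highest, so you would be varying two influences together.

1. Compare your glucose levels with about 5 mM first, since high glucose can itself depress lymphatic rhythm.
2. Make a base of 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose at pH 7.4. Add 1, 16.5 or 33 mM mannitol for about 290, 308 or 324 mOsm, and measure each.
3. Confirm that vessels in the 308 mOsm mixture track glucose-only vessels for 20 minutes, with glucose non-suppressive in both.
4. Do your settling in glucose-only buffer. You have only about 20 reliable minutes once mannitol arrives, enough for a 5-minute baseline and one 15-minute challenge per specimen.
5. Score every minute against baseline and time-matched mannitol controls. At 290 mOsm, expect an early rise followed by a dip, and report both.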